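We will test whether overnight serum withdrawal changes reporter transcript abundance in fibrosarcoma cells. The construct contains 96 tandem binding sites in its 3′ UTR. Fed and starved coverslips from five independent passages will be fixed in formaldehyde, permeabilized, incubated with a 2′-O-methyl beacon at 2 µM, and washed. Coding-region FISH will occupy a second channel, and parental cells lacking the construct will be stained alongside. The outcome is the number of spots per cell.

A probe can change the abundance of its target only while the cell is still making and degrading RNA. When 2′-O-methyl beacons are delivered to living cells at micromolar doses, their binding to 3′-UTR repeats can boost transcript and protein levels, so live work needs a minimal effective dose and an independent expression check. Our cells are fixed before they meet the beacon. Their RNA content is already set, and the 2 µM stain cannot increase it.

The analysis will therefore follow standard fixed-cell practice, without a probe-free expression arm. We will segment cells and detect spots in three dimensions, using a threshold set on the parental cells and held constant across conditions. Staining quality will be summarized as the share of FISH spots matched by beacon spots, and the reverse, in fed and starved samples.

Counts will be averaged within each passage and condition. We will report the starved-to-fed ratio with a 95% confidence interval from the five paired log ratios, and interpret a difference as an effect of serum withdrawal.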